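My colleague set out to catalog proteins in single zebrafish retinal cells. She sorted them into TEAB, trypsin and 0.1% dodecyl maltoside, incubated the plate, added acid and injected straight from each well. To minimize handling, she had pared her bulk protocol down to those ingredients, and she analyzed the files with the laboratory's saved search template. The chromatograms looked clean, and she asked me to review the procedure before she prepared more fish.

Put fresh dithiothreitol (DTT) into the master mix, starting at 1 mM, and continue to leave out alkylation. Cutting handling was sensible, but reduction needs no separate addition. Without it, peptides whose cysteines are disulfide-bonded or oxidized go unrecognized, however clean the chromatogram looks. Restoring them could add something like 20% to precursor counts, with a smaller rise in proteins.

As soon as digestion ends, bring the wells to about pH 2 and chill them, since acidity is what holds back reoxidation. Then remove fixed carbamidomethylation from the saved template, or it will look for the wrong masses. Alkylation becomes necessary if the peptides later return to neutral or basic conditions.

As lesser changes, supplement trypsin with Lys-C for more complete cleavage, and try 0.01% detergent to limit buildup in the LC.

Not every laboratory sees a benefit. Before using more fish, run similarly sized cells from one plate with and without DTT in shuffled order. Compare cysteine-containing and total precursors, using neither match-between-runs nor multi-cell references.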